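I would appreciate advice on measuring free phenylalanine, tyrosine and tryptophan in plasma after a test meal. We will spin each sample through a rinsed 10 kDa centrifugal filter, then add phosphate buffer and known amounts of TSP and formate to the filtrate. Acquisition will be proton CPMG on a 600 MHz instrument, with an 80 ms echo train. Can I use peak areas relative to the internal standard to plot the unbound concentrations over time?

Your 10 kDa filter settles this, together with the fact that you want unbound concentrations. Albumin and whatever is bound to it stay above the membrane, while the filtrate carries the free pool. Ordinary integration therefore gives the quantity you are after.

Trouble arises when people want totals from plasma that still has its protein in the NMR tube. There, peaks become wider and weaker, so values commonly fall short by up to 30%, and tryptophan can disappear entirely. At your settings, those users would multiply each resolved peak's concentration by (0.567 × shim-corrected excess width in Hz + 0.9984). Your filtrates have no albumin to cause that broadening, and their linewidths say nothing about what stayed on the filter.

Here is how I would proceed.

1. Filter every time point with the same temperature, spin and handling, since binding depends on conditions such as temperature and pH. Remove leftover rinse water first so that it does not dilute the sample.
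2. Pass a buffer blank and a known amino acid mixture through rinsed filters as routine checks for contamination and recovery.
3. Note the volumes of filtrate and additions, and acquire with a relaxation delay long enough for quantitative areas.
4. After phasing and baseline correction, integrate or fit a resolved signal for each amino acid.
5. Calculate tube concentration = reference concentration × (analyte area ÷ reference area) × (reference protons ÷ analyte protons). With albumin removed, the nine-proton TSP signal is a suitable reference.
6. Multiply by the final sample volume divided by the filtrate volume used.

Allow enough scans for tryptophan, because most of it is normally bound and its free concentration is small. Plot the resulting values without any linewidth adjustment, and label them as free concentrations in plasma ultrafiltrate.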